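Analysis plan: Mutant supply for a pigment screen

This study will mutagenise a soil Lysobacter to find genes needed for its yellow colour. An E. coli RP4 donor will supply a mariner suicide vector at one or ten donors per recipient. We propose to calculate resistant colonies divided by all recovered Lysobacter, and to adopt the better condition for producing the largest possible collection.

Ranking by that fraction could select the mating that supplies fewer mutants. Without entry exclusion, excess RP4 donors reduce recoverable recipients and shrink the denominator. Expressing the exclusion gene trbK from inside mariner improves yield in E. coli and in one Lysobacter strain. For our isolate, we will compare vectors with and without trbK at both ratios, alongside a donor-free control, fixing recipient input and mating for 18 hours at 30°C on LB agar. We will count total and edited recipients, and adopt trbK at its best ratio if it increases mutants per mating.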